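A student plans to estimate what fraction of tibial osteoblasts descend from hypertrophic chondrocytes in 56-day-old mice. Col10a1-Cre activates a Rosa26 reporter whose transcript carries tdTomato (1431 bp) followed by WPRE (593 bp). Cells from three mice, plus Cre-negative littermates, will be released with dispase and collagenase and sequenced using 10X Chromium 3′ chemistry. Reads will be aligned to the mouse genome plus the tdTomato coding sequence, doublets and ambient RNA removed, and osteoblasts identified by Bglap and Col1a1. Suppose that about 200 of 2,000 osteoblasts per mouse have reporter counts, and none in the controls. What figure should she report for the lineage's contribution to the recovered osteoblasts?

The arithmetic gives 200 out of 2,000, or 10%, but that equals the lineage fraction only if nearly every labelled osteoblast yields a reporter count. The clean controls argue against false positives but say nothing about missed cells.

The main difficulty is where the reads fall. Chromium 3′ libraries mostly sample the last few hundred bases before the poly(A) tail. Here the 593 bp WPRE, plus the sequence leading to the polyadenylation site, separates that tail from tdTomato. Most reporter reads should therefore fall in sequence absent from the reference and be discarded. Occasional long fragments or internal priming will still give tdTomato counts, making the analysis appear to work.

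This loss would matter little if the reporter were so abundant that every labelled cell still registered. However, as a rough illustration, ten captured molecules per cell with only 3% assigned to tdTomato would reveal about a quarter of labelled cells. A true contribution of 40% would then read as 10%. Mostly single counts among the positive cells would point to such dropout.

She should not report 10% as the contribution. It is a lower bound, and the true figure is probably substantially higher, by a factor these counts cannot establish. She should realign the existing reads to the full reporter transcript, including WPRE and the sequence through the polyadenylation site, annotated as one gene. She should then reset the background threshold using the Cre-negative littermates and recalculate the fraction per mouse, ideally checking it against tdTomato fluorescence in identified osteoblasts.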